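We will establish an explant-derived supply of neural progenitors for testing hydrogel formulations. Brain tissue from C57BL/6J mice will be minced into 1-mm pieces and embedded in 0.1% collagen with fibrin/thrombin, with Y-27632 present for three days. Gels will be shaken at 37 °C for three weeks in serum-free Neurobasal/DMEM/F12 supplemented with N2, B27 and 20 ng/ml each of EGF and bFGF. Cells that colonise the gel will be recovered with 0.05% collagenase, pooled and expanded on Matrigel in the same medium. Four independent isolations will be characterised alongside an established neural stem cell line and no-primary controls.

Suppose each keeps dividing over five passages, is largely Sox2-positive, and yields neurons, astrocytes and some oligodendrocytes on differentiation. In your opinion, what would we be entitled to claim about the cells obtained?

It helps to ask first whether surviving tissue cells could give this result without any real progenitor expansion. At a typical split of roughly one in three or four, five passages dilute non-dividing cells about 250- to 1,000-fold. Carried-over neurons, which tolerate dissociation poorly anyway, could not account for the differentiated cultures. Astrocytes can express Sox2, but sustained division together with neuron and oligodendrocyte production is hard to explain by ordinary astrocytes persisting.

I also considered whether supplies run short. Oxygen penetrates dense tissue by roughly 100 to 200 µm, so the centres of 1-mm pieces may die even with shaking, and bFGF loses much of its activity within about a day at 37 °C. With routine feeding, these mainly affect yield and which cells emerge. You collect cells that have entered the gel, and their continued growth shows that supply was adequate.

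The more relevant limit is what weeks of mitogen exposure and pooling conceal. A rare founder doubling every two or three days could expand roughly 100- to 1,000-fold in three weeks, and EGF and bFGF can broaden the potential of glial precursors. The final culture therefore needn't represent the starting tissue, and its three lineages could come from a mixture of more restricted progenitors. That matters for claims about origin or single-cell potency, but very little for a hydrogel test supply.

You would be entitled to claim that the method reproducibly yields expandable, largely Sox2-positive neural progenitor cultures from mouse brain, which generate neurons, astrocytes and some oligodendrocytes as a population in vitro. Calling them neural stem/progenitor-like is fair, and they suit your purpose. Claiming individually multipotent, self-renewing stem cells would require clonal assays, and claiming that they were resident stem cells would require lineage tracing.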